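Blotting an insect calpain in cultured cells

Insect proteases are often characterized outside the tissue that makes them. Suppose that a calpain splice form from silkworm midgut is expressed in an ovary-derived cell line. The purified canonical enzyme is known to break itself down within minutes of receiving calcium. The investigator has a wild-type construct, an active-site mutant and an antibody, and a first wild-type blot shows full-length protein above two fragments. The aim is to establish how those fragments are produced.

It is tempting to label the fragments autolytic and expect a single heavy band from the mutant. However, a protease is both an enzyme and a potential substrate, and mutating its active site abolishes only the first role. Host enzymes can still reach its cleavage sites. Moreover, a different splice form in a different cell may autolyze much less than the purified canonical enzyme.

Human calpain-3 shows the range. Its muscle isoform is dominated by autolysis and accumulates largely intact when inactivated. Its variant hMp84, in melanoma cells, gives substantial full-length protein and similar fragments with or without the mutation, yet essentially only the wild type damages the cells. The evidence for this is qualitative, and no other responsible protease has been identified, so each new system needs its own test.

1. Establish whether autolysis was ever demonstrated using an inactive mutant of this isoform in these cells. The word "autolytic" in a description is insufficient.
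2. Write two predictions. If self-cleavage dominates, the mutant will be mostly intact. If host enzymes dominate, the lanes will look alike.
3. Transfect empty vector, wild type and mutant together, and harvest at several matched times. Blot attached and floating cells separately, because an active protease may detach the cells that express it.
4. Lyse a parallel set directly in denaturing buffer to reveal any breakdown caused by extraction.
5. From unsaturated exposures, calculate the cleaved fraction as fragment signal divided by the sum of fragment and full-length signals.
6. Compare the constructs. Fragments absent from the mutant require the construct's activity. An unchanged fraction points to host proteases, and a partial decrease suggests both sources.
7. Assay cleavage of a substrate. Matching lanes cannot show that the mutation failed, and fragments cannot by themselves show that the wild type was activated.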